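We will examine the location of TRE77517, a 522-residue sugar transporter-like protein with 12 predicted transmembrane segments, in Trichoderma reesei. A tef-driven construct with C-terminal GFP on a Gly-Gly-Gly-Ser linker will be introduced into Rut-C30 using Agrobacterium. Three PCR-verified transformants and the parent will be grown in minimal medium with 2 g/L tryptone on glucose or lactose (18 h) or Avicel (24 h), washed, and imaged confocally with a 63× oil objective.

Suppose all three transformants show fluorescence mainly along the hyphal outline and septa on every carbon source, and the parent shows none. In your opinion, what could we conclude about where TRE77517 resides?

I start with what GFP localisation relies on in yeast and cultured animal cells, where it became routine: the tag must fold, leave trafficking intact and outshine the background. Does a transporter in Trichoderma meet those conditions? Sugar transporters with twelve transmembrane segments normally have both ends in the cytosol, so the GFP should fold there, away from the acidic medium and secreted proteases.

Could the tag still damage the protein? If it caused misfolding or masked an export signal, I would expect retention in the endoplasmic reticulum, seen as perinuclear rings and internal networks, or disposal in vacuoles. Cleaved GFP would fill the cytoplasm or vacuoles. None of that matches fluorescence mainly at the outline and septa. To mislead me about location, the tag or strong tef expression would have to send most of a normally internal protein to the surface in every transformant on all three carbon sources. That is possible but unlikely. A subtler loss of transport activity could go unnoticed, but it would not by itself change the location.

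Unlike animal cells, hyphae have walls that can autofluoresce, as can Avicel particles. However, the parent grown on the same substrates is dark, which deals with that at matched imaging settings. Confocal microscopy cannot cleanly separate wall from membrane either, but twelve hydrophobic segments belong in a bilayer. Septa are lined with plasma membrane on both faces, so their labelling fits well.

I would conclude that TRE77517 most likely resides in the plasma membrane, including the membrane lining the septa, and that the constitutively expressed fusion goes there on glucose, lactose and Avicel at the times sampled. What it transports, and when the native gene is expressed, remain separate questions.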